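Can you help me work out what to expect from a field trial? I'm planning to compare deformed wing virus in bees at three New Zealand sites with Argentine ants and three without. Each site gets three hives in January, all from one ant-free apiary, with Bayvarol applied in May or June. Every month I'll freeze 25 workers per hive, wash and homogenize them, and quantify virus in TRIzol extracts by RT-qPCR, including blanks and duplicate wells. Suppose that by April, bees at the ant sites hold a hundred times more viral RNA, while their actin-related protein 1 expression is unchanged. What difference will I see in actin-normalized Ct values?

With efficient amplification, the product doubles each cycle, so a hundred times more template reaches threshold log2(100), or about 6.6, cycles earlier. Because your reference gene is unchanged, subtracting its Ct corrects for RNA input and leaves that shift intact. At 90% efficiency the shift would be nearer 7.2 cycles, and a dilution series will give you your assay's value.

Varroa comes to mind, since mites transmit this virus and April precedes your Bayvarol treatment. However, your hives start from one apiary and all go untreated until then, so neither group has a built-in head start. Any mite differences that develop would bear on why the viral loads differ. They would not alter the Ct shift, because a hundredfold excess of RNA reads the same whatever caused it.

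Taking ΔCt as viral Ct minus reference Ct, expect values about 6.6 cycles lower at the ant sites. For example, a ΔCt of 5 at the ant-free sites would correspond to about −1.6 with ants, a ΔΔCt of −6.6.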